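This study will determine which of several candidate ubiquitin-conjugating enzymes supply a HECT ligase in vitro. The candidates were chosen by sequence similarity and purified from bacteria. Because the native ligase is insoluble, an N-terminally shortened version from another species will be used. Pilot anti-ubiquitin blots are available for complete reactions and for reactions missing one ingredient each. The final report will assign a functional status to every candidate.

The primary comparison will be each wild-type E2 against an equal concentration of its folded, identically purified catalytic cysteine-to-alanine mutant, using reduced samples. Reactions without E1, E2, ligase or ATP will be secondary when gel space is short. Omission cannot separate catalysis from an effect of the protein's presence, so an inactive candidate could pass in every replicate. How widely HECT ligases permit this is unknown.

Charging will be scored separately in ligase-free reactions, as a reduction-sensitive band roughly 8.5 kDa above the E2. Mutants must lack this band.

We will apply these rules:

- Charging together with a cysteine-dependent smear will count as transfer.
- Charging alone will establish only that the candidate accepts ubiquitin.
- A smear with the mutant will be inconclusive, prompting shorter incubations or discharge of purified, charged E2 onto ligase without E1.
- Pilot data alone will be reported as "requires the E2 preparation; catalytic role untested."

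Ubc13/UBE2N-type candidates will be charged without their variant partner and tested with ligase both with and without it. No candidate will be labeled inactive until we have searched for monoubiquitination and free chains.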